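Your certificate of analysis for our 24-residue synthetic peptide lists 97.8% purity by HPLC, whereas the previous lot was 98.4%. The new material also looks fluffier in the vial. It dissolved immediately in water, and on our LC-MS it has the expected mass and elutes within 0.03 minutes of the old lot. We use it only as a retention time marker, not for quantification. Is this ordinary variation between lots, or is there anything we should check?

This is ordinary lot variation, and the new material is fine as a retention time marker. A purity difference of 0.6 percentage points is typical of separate syntheses and purifications, and fluffiness reflects how the peptide freeze-dried. Your matching mass and retention time are the checks that matter, with 0.03 minutes being normal scatter for most LC methods.

No further testing is needed. As you switch over:

- Record the new lot number and its retention time as your reference.
- Expect that peak area may differ a little, since water and counterion content vary between lots.
- Let the vial reach room temperature and spin it briefly before opening, because fluffy powder escapes easily.
- Freeze single-use aliquots in low-binding tubes at −20 °C or below.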